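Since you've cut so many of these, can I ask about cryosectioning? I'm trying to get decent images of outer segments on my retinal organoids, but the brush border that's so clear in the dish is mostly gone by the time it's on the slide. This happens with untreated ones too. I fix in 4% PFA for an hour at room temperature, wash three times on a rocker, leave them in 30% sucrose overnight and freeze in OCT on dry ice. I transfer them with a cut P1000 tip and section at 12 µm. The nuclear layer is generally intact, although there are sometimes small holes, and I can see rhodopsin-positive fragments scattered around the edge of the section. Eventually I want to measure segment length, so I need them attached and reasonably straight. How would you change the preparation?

The scattered rhodopsin fragments suggest that the segments are snapping off during handling, so I'd first drop the rocker and the pipette transfers. Keep each organoid in one tube, exchange solutions slowly down the wall, and always leave it submerged. Add warm 8% PFA to an equal volume of medium, then replace it with fresh 4% after ten minutes and finish your usual hour.

For the best protection, surround the fixed organoid with support before moving it. Take it through 10, 20 and 30% sucrose until it sinks, infiltrate with 7.5% gelatin in 10% sucrose at 37°C for an hour, then chill and handle only the block.

The small holes are probably ice damage, so freeze in isopentane at about minus 50°C. Cut at 16 to 20 µm with a fresh blade to keep more segments whole, dry onto charged slides for an hour, and stain flat with gentle washes.

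Photograph the border after each step on a couple of spare organoids to see where it goes. If it survives until freezing but still disappears, switch to 4% low-melting agarose and 70 to 100 µm vibratome sections, or image whole mounts with a spacer.

For length, use confocal stacks from near the equator, since oblique cuts mislead. The brush also contains inner segments, so add ARL13B to help locate each outer segment's base.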